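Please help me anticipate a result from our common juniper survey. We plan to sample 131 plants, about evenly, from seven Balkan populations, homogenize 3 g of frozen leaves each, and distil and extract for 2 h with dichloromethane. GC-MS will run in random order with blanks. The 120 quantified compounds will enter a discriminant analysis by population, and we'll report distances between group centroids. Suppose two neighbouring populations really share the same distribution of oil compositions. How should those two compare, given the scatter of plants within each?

I first ask what a centroid distance responds to. Discriminant analysis measures differences between means relative to pooled within-population scatter, so a direction counts heavily whenever plants happen to vary little along it. Random run order and blanks make a chemical or instrumental offset between populations unlikely, but they cannot prevent the analysis from fitting chance variation.

How much could chance supply if the two populations are identical? I have about 19 plants per population and 131 minus 7, or 124, degrees of freedom to estimate the covariance of 120 compounds. Even with that covariance known perfectly, sampling alone would give a squared Mahalanobis distance of about 120 × 2/19, or 13. That is already a separation of roughly 3.5 within-population standard deviations.

Estimating the covariance makes this much worse. With nearly as many compounds as degrees of freedom, some combinations will show almost no within-population scatter by accident, and those receive enormous weight. Under a rough normal approximation, the expected squared distance is multiplied by 124/(124 − 120 − 1), or about 40. That suggests distances of around 20, with very wide variation. Correlations among terpenes will not rescue this, because the method rescales even minor independent variation. If the data are percentages summing to 100, one redundant variable must go, which barely helps.

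So I expect the two identical populations to appear as tight, clearly separated clusters, with centroids many times farther apart than the scatter within either, and near-perfect classification of the plants used for fitting. They might overlap on the first two axes, but their full distance will still be large and will not demonstrate chemical differentiation. I would reduce the data to roughly ten variables chosen without population labels, or use shrinkage, and compare the distances with those from shuffled labels, repeating the whole analysis each time. On held-out plants, discrimination between this pair should fall to about 50%.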